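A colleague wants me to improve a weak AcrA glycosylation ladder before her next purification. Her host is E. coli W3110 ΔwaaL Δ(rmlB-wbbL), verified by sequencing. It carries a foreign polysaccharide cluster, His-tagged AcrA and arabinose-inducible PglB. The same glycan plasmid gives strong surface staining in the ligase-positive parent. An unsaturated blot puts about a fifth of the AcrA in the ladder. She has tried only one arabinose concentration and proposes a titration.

Poor conversion would make me suspect leftover O-antigen genes if this K-12 host lacked only waaL. Her deletion already spans wbbH through wbbL, so those genes cannot be interfering and no further host work is called for.

Her titration is the right next step, since weak PglB expression can leave most carrier unmodified. I'll vary arabinose with everything else fixed, calculate ladder signal over total AcrA signal, and choose the condition giving the most purified conjugate sugar per litre. If nothing improves, I'll look at glycan supply.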